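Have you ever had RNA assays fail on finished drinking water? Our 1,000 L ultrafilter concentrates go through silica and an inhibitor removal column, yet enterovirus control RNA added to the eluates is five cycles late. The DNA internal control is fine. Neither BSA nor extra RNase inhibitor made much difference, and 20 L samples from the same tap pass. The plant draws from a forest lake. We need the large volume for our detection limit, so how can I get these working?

This is a recognised problem with large drinking water concentrates, and my best bet is that humic and fulvic material from the lake is inhibiting reverse transcription. Some survives treatment, concentrates with the viruses and passes through both columns. A DNA control skips the RT step, so it can look fine throughout.

First, run an eluate neat and at 1:2, 1:5 and 1:10, adding the same amount of control RNA after dilution, with a water reference. A shrinking delay supports inhibition. Five cycles is roughly a thirtyfold loss, so a fivefold dilution that removes it actually improves your detection limit.

I'd try the fixes in this order:

- In a one-step assay, add T4 gene 32 protein (gp32) at 25 ng/µL alongside non-acetylated BSA at 400 ng/µL, both final, for samples and standards. It binds single-stranded nucleic acids and probably assists reverse transcription, so it can help where BSA alone fails, without sacrificing sample volume. Results are mixed between labs, so compare no additive, BSA, gp32 and both in triplicate, using spiked water and your worst eluates. Aim for under two cycles of delay, and keep checking every sample with each target's own assay.
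- Change the RT chemistry. Compare your mix with one or two inhibitor-tolerant one-step mixes, such as TaqMan Fast Virus 1-Step or UltraPlex 1-Step ToughMix. In a two-step assay, try a tolerant enzyme such as SuperScript IV.
- Spread the extract over more reaction volume. Putting 2 µL into each of five wells tests as much water as 10 µL in one, with a fifth of the inhibitor concentration. Combine the results across wells.
- Reduce the load on the columns, which may be saturated. Split the concentrate over three or four extractions, each with an extra wash and its own cleanup.
- Use a different separation if needed, such as a gel filtration spin column, or PVPP to bind polyphenols if your current column doesn't already use it. Check RNA recovery afterwards.

The other cause worth checking is carryover from your concentration reagents, especially sodium polyphosphate or beef extract. Process a reagent blank exactly as for 1,000 L and spike its eluate. If that is late too, buffer exchange the concentrate before extraction. RNases are less likely, since extra inhibitor did little.

If inhibition persists, compare 100, 300 and 1,000 L, with a whole virus control added before filtration, and choose the volume with the best measured detection limit. A clean 300 L can easily beat an inhibited 1,000 L. Until then, treat large-volume negatives as inconclusive.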